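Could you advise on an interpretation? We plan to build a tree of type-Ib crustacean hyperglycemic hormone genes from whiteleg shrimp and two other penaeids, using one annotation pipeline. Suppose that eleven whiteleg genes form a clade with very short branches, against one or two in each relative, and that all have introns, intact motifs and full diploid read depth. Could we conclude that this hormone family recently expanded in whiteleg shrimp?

Most referees would suspect uncollapsed haplotypes, but full depth at every locus argues against them. The gap in the argument is that a tree of genes cannot tell you the size of the piece that multiplied. Whenever a long element proliferates, each gene it contains acquires a set of almost identical relatives, and these form just the shallow clade that you describe.

Whiteleg shrimp carries an integrated nimavirus of about 280 kb, with a gene of this family on board. Your eleven could therefore reflect eleven or so viral copies, and the contrast between species could reflect different amounts of virus. You would be reporting a burst of endocrine evolution without evidence that any host hormone gene had duplicated.

So you could conclude that the copies exist, but not yet that they are host paralogs. One virus-borne gene can supply the introns, the motifs and the depth. Align the flanks of all eleven, see whether the similarity continues through neighbouring genes, and compare that sequence with the virus. Then map the complete element back and divide its total nonoverlapping matches by its length. Eleven copies should give roughly 3,100 kb of matches and about 22 junctions with host DNA. Even if the numbers agree, confirm that each gene lies within the element, and label doubtful fragments unresolved. Screen both relatives likewise, and infer gains and losses from the host copies alone.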